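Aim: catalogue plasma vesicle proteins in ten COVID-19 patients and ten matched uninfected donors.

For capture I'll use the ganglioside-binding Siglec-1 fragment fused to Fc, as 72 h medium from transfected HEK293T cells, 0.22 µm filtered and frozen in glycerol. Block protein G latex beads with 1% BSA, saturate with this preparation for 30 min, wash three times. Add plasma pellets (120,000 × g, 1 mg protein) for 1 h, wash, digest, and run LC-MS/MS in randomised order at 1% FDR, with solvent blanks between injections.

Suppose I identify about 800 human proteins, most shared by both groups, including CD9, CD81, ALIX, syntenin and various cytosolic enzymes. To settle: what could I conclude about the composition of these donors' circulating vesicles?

Let's follow what reaches the beads before any plasma does. We load them with unpurified medium in which HEK293T cells have shed vesicles for 72 hours. Small vesicles pass a 0.22 µm filter and carry sialylated lipids and proteins that Siglec-1 can bind. Protein G then gathers the fusion protein along with its attached vesicles, and the multivalent binding that retains plasma vesicles through washing will retain these too.

Could that background be too small to matter? We would need it to be minor beside the captured plasma vesicles, but our milligram of pellet is largely soluble protein, aggregates and lipoprotein, and the HEK vesicles get first access. A substantial contribution is likely. They carry human CD9, CD81, ALIX, syntenin and cytosolic enzymes, so the search cannot distinguish their origin. Solvent blanks never touch the beads, and a common reagent would readily explain the overlap between groups.

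We therefore cannot call these 800 proteins the donors' vesicle proteome, or infer that the groups' vesicles are similar. Some will be genuine, and group differences remain leads. We should digest coated beads taken through the procedure without plasma and credit only proteins clearly enriched above that blank. Better still, we should repeat the capture with vesicle-depleted, purified Siglec-1–Fc, keeping the same blank.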